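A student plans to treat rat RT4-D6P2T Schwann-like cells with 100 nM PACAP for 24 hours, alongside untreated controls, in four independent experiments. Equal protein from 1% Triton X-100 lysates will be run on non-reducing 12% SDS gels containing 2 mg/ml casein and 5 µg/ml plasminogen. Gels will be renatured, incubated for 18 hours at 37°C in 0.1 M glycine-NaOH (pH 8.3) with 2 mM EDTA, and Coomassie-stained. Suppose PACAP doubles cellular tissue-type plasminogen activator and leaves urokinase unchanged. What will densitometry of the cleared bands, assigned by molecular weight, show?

Let's start with what is in the gel. We have roughly 55 nM plasminogen and 400 times its mass in casein. Each renatured activator makes plasmin locally, and each plasmin cuts many casein molecules. Tissue-type activator is slow without fibrin, but 18 hours of this amplification is normally enough to give a band.

Could other lysate proteases clear the casein directly? To mislead us, one would have to survive SDS, refold, migrate beside an activator and rival its amplified signal. EDTA suppresses metalloproteinases and calpains, while pH 8.3 disfavours most lysosomal cathepsins. That leaves an occasional serine protease, which is unlikely to meet all those conditions. A plasminogen-free gel would confirm the assignment, but we have little reason to expect interference.

Next we ask what runs out. Once the casein within a band is gone, extra enzyme can only widen it, so heavy loading compresses a twofold difference. Erasing the difference would require the control band to be nearly saturated already, which a short lysate dilution series would reveal.

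We should therefore see stronger clearing at roughly 65 to 70 kDa after PACAP, corresponding to tissue-type activator, while the urokinase band at roughly 45 to 50 kDa, if detectable, stays unchanged. Within the working range, the increase should be around twofold, although densitometry need not return exactly two. We compare each band with its counterpart in untreated cells, since the two enzymes clear these gels with different efficiencies.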